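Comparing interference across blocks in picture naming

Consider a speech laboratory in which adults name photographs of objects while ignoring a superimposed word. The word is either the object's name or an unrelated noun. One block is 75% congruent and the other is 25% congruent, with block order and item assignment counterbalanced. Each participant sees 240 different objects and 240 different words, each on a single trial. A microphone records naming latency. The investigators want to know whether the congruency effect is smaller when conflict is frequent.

Begin by asking whether the distractors recur. When a few words are reused, each can retrieve the response made at its latest appearance, even several trials earlier. Responding is faster if that response is needed again. Such matches particularly favour congruent trials in mostly congruent blocks, and can create a block difference that survives previous-trial adjustment. Laboratories report mixed results on how much this explains, so with recurring words you should check by adding a response-match predictor.

Here, each word is shown only once. It has no earlier response in the task to retrieve, and no word-response contingency can accumulate. The ordinary analysis is appropriate.

1. Remove naming errors, microphone failures and trials immediately following errors. Apply latency limits chosen in advance, and omit each block's opening trial, which has no predecessor.
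2. Code current and previous congruency as +0.5 for incongruent and −0.5 for congruent. Code block type as +0.5 for mostly congruent and −0.5 for mostly incongruent.
3. Fit a multilevel model of latency with `cong * block_type`. Include random intercepts for participants and pictures, and the slopes that the data support.
4. Test whether block position moderates the interaction. If it does, analyse first blocks separately to avoid carryover, as the counterbalancing permits.
5. On the same trials, add `cong * prev_cong`. Incongruent predecessors are more common in the mostly incongruent block, so brief reactions to conflict could contribute to the difference.
6. Report the congruency effect in each block and the interaction from both models, with confidence intervals. Inspect error rates for a trade between speed and accuracy.

With this coding, a positive interaction means that the congruency effect is smaller when conflict is frequent. If it persists after the sequence adjustment, the investigators can give it the usual reading, as evidence consistent with speakers adapting their attention to the block.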